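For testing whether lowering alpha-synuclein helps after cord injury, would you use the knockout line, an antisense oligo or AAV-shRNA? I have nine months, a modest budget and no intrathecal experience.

I'd use the antisense oligo, since partial, temporary lowering after injury is closest to a treatment. A single intracerebroventricular bolus reaches the mouse cord without intrathecal work. Use a validated oligo and a non-targeting control, and pilot cord knockdown, which takes a week or more and will miss the acute phase. Plan on 12 to 15 per group followed for six weeks.

The knockout needs no delivery skills, but tests lifelong absence and can mislead. Despite normal baselines and better axon sparing, knockouts can step worse after contusion, possibly because injury exposes weak dopamine drive. If you use them, count axons and neurons, and score both genotypes on days 7 and 14, before and 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally) or vehicle. Improvement only in knockouts, without increased activity, suggests underdriven circuits. Use littermates and avoid C57BL/6JOlaHsd controls, which already lack alpha-synuclein.

I'd skip AAV-shRNA unless you need regional targeting, because it adds spinal injections, three to four weeks for expression and toxicity controls.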